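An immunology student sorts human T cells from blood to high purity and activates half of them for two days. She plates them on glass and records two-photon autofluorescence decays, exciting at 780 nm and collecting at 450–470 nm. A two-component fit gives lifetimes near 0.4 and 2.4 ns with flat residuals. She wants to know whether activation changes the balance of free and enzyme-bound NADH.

A fluorescence decay sums every emitter in the detection band, so its components represent NADH only when little else glows there.

**Question 1. When does the slow component become misleading?**

It misleads in keratin-rich cells, such as keratinocytes. Keratin emits alongside NADH, and its lifetime of about 1.5 ns passes for the bound form, particularly with excitation from about 780 nm upward. Such cells call for 720–750 nm and keratin controls.

**Question 2. Does that concern apply to her sample?**

It does not. Purified T cells have no keratin network, so she needs neither a keratin knockdown nor new images at a shorter wavelength. Other proteins fluoresce a little, but the standard assignment is reasonable.

**Question 3. How should she analyze the decays?**

She should fit a₁exp(−t/τ₁) + a₂exp(−t/τ₂), convolved with the instrument response, taking the fast term as free NADH and the slow term as bound. She can then compare a₁/a₂ and τm = (a₁τ₁ + a₂τ₂)/(a₁ + a₂) between resting and activated cells across independent preparations.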